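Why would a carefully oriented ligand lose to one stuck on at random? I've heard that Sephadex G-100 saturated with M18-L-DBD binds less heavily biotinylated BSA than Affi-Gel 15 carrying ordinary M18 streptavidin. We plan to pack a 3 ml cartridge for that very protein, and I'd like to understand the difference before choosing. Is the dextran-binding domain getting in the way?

The fusion resin does bind about half as much, because it carries less ligand, levelling off near 5 nmol of tetramer per ml. Why it stops there is unproven. Anchors and linkers might crowd the surface, or the pores might shut out such a large protein. Each fusion tetramer actually binds around 1.5 times as much BSA, provided amine coupling is complete, but there are then only a third as many. Capacity is the product of those two factors. For your cartridge, amine-couple 3 mg of M18 to 3 ml of Affi-Gel 15 and load under 3 mg.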